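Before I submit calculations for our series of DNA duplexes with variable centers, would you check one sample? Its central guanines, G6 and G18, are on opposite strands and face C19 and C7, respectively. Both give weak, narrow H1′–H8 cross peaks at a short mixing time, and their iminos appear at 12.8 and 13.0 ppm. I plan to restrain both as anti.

NOE intensity falls with the sixth power of distance, so an anti guanine, with H1′ about 3.7 Å from H8, gives a weak peak. That reading becomes unsafe when two guanines pair with each other and swap syn and anti roles, broadening the syn signal.

Each of yours faces cytosine, and the narrow peaks and imino shifts agree with Watson–Crick pairing. Go ahead with anti torsions and normal G–C hydrogen bonds, calibrate distances against cytosine H5–H6, and run the calculation. This sample needs no methylated analogue.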